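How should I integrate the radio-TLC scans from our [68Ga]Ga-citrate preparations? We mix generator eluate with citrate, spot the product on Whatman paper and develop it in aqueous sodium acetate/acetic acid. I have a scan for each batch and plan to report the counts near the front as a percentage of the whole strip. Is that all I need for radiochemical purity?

Best answer: That can overstate purity. On paper, free 68Ga can split between Rf about 0.2 and 0.95, and the faster peak hides under the product, however you integrate. Run the acetate buffer on iTLC-SG instead, where free gallium sits near 0.1 and product near 0.9. Report 100 × product counts / total counts, corrected for background and decay. Check colloid on a second iTLC-SG strip in acid-citrate-dextrose, where only colloid stays at the origin. Results vary between laboratories, so first confirm that eluate alone leaves your acetate strip's product region empty.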